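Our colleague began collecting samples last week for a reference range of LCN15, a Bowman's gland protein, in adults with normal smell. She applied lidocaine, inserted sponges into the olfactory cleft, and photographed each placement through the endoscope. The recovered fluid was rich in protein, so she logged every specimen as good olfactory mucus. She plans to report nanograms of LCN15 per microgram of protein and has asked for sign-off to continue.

Her photographs and yields cannot establish where that protein was secreted. Cleft sponges likely gather largely respiratory mucus, and she can expect only about a tenth of the normalized LCN15 that a head-down lavage would give.

She should switch before building the range. Participants kneel, forehead on the ground, for one minute with 1 mL of 37°C saline in one nostril, then rise while she catches the outflow for immediate freezing. Since validation is sparse, she should verify enrichment by dividing each specimen's LCN15-to-protein ratio by that from a ten-minute nostril sponge.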